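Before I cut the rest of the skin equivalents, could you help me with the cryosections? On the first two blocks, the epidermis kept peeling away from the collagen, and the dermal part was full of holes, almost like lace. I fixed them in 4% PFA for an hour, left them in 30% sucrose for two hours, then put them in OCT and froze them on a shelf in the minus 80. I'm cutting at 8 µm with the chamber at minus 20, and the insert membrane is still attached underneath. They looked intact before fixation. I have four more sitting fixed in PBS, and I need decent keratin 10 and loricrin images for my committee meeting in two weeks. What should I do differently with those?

The lace is almost certainly ice damage from slow freezing and too little sucrose, which also encourages peeling. Try one sample first.

Give it 15% sucrose for four hours, 30% overnight at 4 °C, then 1:1 sucrose and OCT for an hour. Bisect it, removing the membrane only if it lifts easily. Embed on edge and freeze in isopentane chilled with dry ice.

Cut at 10 to 12 µm with a fresh blade, with the layers perpendicular to its edge so the membrane drags less. Try minus 25 °C if the block feels soft. Dry on charged slides for an hour and wash gently.

If it still peels, send two for paraffin embedding this week. Keratin 10 and loricrin both stain well after citrate retrieval, and you'll still have a spare.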